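Dear student,

Evidence that a process has got partway will overstate how often it finishes. After some drugs, Leishmania parasites keep their membranes intact and look alive under the microscope, yet their cultures mostly never regrow within weeks of washing. The stain doesn't test division.

Liver flukes mislead in the opposite setting. A drug can stop them moving while their membranes and enzymes stay intact for days, so counting motionless worms exaggerates killing. Both readouts stop short of the outcome being claimed, which brings me to your proposal.

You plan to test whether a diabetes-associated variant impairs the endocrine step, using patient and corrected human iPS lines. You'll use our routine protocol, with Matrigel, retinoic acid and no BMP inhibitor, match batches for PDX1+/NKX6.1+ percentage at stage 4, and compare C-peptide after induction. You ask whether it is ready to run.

Your matching treats two markers as proof of readiness, much as dye exclusion was taken for recovery and stillness for death. Under this protocol, double-positive cells can also run an intestinal program, possibly reflecting posterior patterning, and yield almost no beta-like cells. You could mistake an earlier patterning difference for a defect in the endocrine step.

Before starting, measure CDX2 within PDX1+/NKX6.1+ cells in both lines. If it is frequent, pilot 50 ng/mL Noggin throughout stages 2–4, checking that each line still forms progenitors. Don't accept low CDX2 as proof, because stage 2 LDN193189 produces that without better differentiation. Adopt the protocol once the corrected line reliably gives C-peptide+/NKX6.1+ cells.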